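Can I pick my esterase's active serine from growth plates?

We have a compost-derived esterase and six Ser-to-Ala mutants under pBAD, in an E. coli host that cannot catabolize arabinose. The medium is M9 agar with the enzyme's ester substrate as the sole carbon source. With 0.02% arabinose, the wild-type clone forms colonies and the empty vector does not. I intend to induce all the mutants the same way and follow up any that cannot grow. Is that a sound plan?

Yes, go ahead and induce them.

Induction causes trouble when the enzyme supplies something needed only in traces. Complementing ΔbioH is an example: the biotin requirement is so small that an abundant, nearly dead esterase can satisfy it. There you would score without inducer, as long as the wild type still grew.

Your cells, however, get all their carbon and energy from the ester. That takes heavy, continuous turnover, which the slight activity left after losing a nucleophile is very unlikely to provide. Withholding arabinose could simply starve your positive control.

1. Pour your M9 ester agar with the plasmid's antibiotic and 0.02% arabinose. Leave out Casamino acids and yeast extract, since either would offer another source of carbon.
2. Pour a matching batch with 0.2% glycerol replacing the ester. This checks that each strain is healthy while making its protein.
3. Wash the cells in M9 salts, then streak similar amounts of the six mutants, the wild type and the empty vector on both media.
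4. Incubate the plates together. Read them once the wild type has clear colonies on the ester and the vector still has none.
5. Shortlist mutants that grow on glycerol but fail on the ester. Those that grow like the wild type probably still have their nucleophile. A strain that fails on glycerol too has a general growth problem and tells you nothing about catalysis yet.
6. Check that each shortlisted protein is produced and soluble, then purify it and measure hydrolysis beside the wild type at several enzyme concentrations.

That last step matters because a substitution can stop growth by destabilizing the protein or disturbing substrate binding. You may get more than one candidate, but the induced plate is the right place to start.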